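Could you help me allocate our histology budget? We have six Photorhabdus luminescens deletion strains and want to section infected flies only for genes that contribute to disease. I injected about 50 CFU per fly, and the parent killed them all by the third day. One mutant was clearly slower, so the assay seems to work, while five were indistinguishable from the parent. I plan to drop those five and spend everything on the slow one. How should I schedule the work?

Schedule another survival experiment first, because your shortlist may be missing real contributors. Even 50 CFU can saturate killing, and detecting one badly impaired strain says little about milder defects in the other five.

Reduce the parent inoculum threefold at a time until roughly 5–10% of flies live. Retest all six mutants there and at triple that dose, with more than 50 flies per group. Try 10 and 30 CFU initially, although these values have narrow support and your own titration should overrule them. Be wary near 3 CFU, where about 5% of flies receive no cells.

Plate each suspension to exclude underdosing, watch for about four days, and compare each mutant with the same day's parent by log-rank test at each dose. Record death times and final survival, then repeat from fresh cultures.

Book histology for every reproducibly attenuated strain. If money is short, begin with those impaired at both doses, whose genes probably contribute more. Keep those impaired only at the lower dose on the list as likely smaller contributors.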